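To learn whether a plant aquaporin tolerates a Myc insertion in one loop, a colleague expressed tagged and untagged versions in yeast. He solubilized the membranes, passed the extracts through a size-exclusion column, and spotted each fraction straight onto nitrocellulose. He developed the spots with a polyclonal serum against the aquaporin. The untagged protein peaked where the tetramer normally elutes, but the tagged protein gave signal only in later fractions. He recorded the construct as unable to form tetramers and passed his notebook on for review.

The fractions were spotted without being denatured, so this profile traces antibody binding to largely folded protein. As on a native gel blot, tetramers could be invisible if the insertion spoiled some epitopes and subunit packing concealed others, while free subunits still reacted.

He should confirm membrane delivery and detergent extraction, then spot every fraction twice, for the serum and for anti-Myc. Each antibody needs titrating on undenatured material, with several exposures. Empty-vector yeast, untagged protein and a functional variant tagged elsewhere provide the controls. A specific tetramer peak with either probe shows that some forms, though peak areas will not reliably give the proportion.

Myc may be inaccessible too, so he should independently measure water permeability, for example by stopped-flow assays on vesicles against empty-vector controls. Each aquaporin subunit has its own pore, so activity alone cannot prove tetramer formation. If the findings conflict, SDS immunoblots of the early fractions are a sensible further check.

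The notebook should say "tetramer not detected" unless both probes find only smaller species and the permeability results support a defect.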